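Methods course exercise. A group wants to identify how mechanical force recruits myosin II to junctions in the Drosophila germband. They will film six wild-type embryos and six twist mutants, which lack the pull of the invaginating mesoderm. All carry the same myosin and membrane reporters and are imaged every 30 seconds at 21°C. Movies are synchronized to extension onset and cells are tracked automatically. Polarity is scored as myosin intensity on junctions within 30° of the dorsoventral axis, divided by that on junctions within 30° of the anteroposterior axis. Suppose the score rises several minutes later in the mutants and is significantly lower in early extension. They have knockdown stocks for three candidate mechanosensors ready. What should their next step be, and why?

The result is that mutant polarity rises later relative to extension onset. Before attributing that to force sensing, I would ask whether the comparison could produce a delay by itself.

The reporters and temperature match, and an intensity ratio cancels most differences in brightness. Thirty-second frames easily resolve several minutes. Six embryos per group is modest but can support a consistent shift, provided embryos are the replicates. But could the score change if no junction gained any myosin? A dorsoventral pull turns junctions toward that axis. An enriched junction lying at 40° is left out of the numerator, and the same junction turned to 25° is counted. Wild-type embryos have this pull and mutants don't, so the ratio mixes how polarized the cells are with how well their polarity lines up with the embryo.

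That is a risk, and geometry alone can't say how much of the delay it explains. Evidence on whether force recruits myosin in this tissue is mixed, so they need to check in their own embryos.

Their next step should be to reanalyze the existing movies. For each cell, they should fit junction intensity against angle with a curve repeating every 180°, and take its amplitude wherever the peak points. They should compute this before averaging cells, then compare amplitude and its rate of rise across embryos, plotting alignment separately. Shuffling intensities among each cell's junctions will give the noise floor.

The knockdowns should wait for a deficit in amplitude. If only alignment differs, these movies give no evidence of extra recruitment. I am confident that this comes first, and less sure of the outcome.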